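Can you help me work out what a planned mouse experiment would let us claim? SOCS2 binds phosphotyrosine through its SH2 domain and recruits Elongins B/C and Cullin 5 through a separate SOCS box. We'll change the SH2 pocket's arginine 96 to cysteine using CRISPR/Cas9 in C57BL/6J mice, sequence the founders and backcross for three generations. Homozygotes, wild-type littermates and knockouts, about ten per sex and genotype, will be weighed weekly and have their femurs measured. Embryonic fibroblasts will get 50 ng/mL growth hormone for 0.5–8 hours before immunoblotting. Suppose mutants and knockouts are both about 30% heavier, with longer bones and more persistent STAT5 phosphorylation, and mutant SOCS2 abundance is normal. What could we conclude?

Let's start with what else our substitution could do. Removing the arginine should weaken phosphate binding, but cysteine also adds a thiol and might disturb folding. To mimic a knockout that way, it would have to disable most of the protein. Normal abundance argues against gross instability, the reducing cytosol disfavours stray disulfides, and the SOCS box is untouched. Co-precipitating Elongins B/C and Cullin 5 would confirm that the ligase still assembles.

Next, Cas9 can cut elsewhere, and three backcrosses will not remove every linked change. But we would need a passenger mutation that reproduces both the knockout's overgrowth and its signalling defect, which is very unlikely.

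Then we have the culture steps. Serum contains hormones, and medium changes can disturb signalling, but all three genotypes receive the same handling. Growth hormone also induces SOCS2 itself, so we should compare abundance at matched times after stimulation. That induction is the feedback we are testing, and eight hours gives it time to act.

So we could conclude that R96C behaves as a loss-of-function allele, comparable to the knockout on these measures, despite normal protein levels. This strongly supports SOCS2 needing phosphotyrosine recognition by its SH2 domain to limit growth hormone–STAT5 signalling and body growth, with the longer femurs showing real skeletal overgrowth. An intact SOCS box sequence is not enough on its own. A phosphopeptide binding assay would confirm the molecular defect directly, while the critical target and the requirement for ubiquitination would remain separate questions.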